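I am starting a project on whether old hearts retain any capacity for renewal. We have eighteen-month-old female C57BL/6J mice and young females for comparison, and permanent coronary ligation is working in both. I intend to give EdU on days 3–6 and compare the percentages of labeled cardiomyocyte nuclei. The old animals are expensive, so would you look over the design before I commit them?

Spend some animals on finding the peak at each age. EdU captures only synthesis occurring soon after dosing. In young adult FVB/NJ males, cardiomyocytes peak around days 12–15, and week one yields a tenth as much or less. Both your groups could therefore look falsely unresponsive. That timing has limited support and may differ in your mice.

1. Stagger four-day windows across three weeks, including days 12–15. Give 200 µg EdU intraperitoneally daily, always harvesting two days after the final dose.
2. Collect five sections at 500 µm intervals from the ligature.
3. Identify cardiomyocyte nuclei by Tnnt2 intronic RNAscope, then develop EdU.
4. Calculate 100 × double-positive / probe-positive nuclei per zone per animal. Even peak values may be only around 0.5% in the border and 2% in the infarct, or lower. Aim for 25 positives for 20% counting error.
5. Verify that interstitial cells are labeled and that sham and remote cardiomyocytes are nearly negative.

Compare the whole curves, since age could shift the peak. Report DNA synthesis, because EdU alone cannot demonstrate renewal.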